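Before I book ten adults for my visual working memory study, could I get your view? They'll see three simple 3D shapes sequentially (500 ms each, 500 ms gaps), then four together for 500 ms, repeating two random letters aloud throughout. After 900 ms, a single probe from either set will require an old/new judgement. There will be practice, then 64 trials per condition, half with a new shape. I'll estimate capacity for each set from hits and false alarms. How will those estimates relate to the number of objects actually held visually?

My first thought is whether people could name the shapes and so remember more than they hold visually. The sequential set offers the best opportunity, at one second per object. But to inflate the estimate by a whole object, participants would have to generate and retain roughly one extra useful name on nearly every trial, through the second display, while continuously saying letters. That repetition occupies the very process needed to turn pictures into rehearsed words. An occasional label may survive, but I would expect a small contribution, especially for four shapes shown for only half a second.

Next I wonder about lingering sensory images. A 900 ms delay is well beyond useful iconic persistence under ordinary viewing conditions, and the sequential items are older still, so I can set that aside.

Then I consider errors in the other direction. A participant may hold a shape yet confuse it with a similar probe, or call a new shape old because it appeared on a recent trial. The false alarm correction deals with guessing, though it cannot recover every imperfect memory. With clearly distinct shapes, I would expect only modest underestimation. If the second set displaces some of the first, that is a real loss from memory, which the estimate should reflect.

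I would go ahead and treat the estimates as reasonable, perhaps slightly conservative, measures of the objects available visually at test. For a lone old/new probe, where people recognise a stored item and otherwise guess, I would use K = N(H − F)/(1 − F), with N equal to three or four. If the probe instead identifies one particular item for comparison, such as by location, K = N(H − F) applies. As a rough expectation, the two estimates should sum to two to four objects, with little inflation from naming.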